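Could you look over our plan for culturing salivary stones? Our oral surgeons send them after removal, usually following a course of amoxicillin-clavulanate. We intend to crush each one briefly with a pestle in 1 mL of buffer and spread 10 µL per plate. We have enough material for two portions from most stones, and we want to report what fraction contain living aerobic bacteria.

Your plates cannot resolve counts below 100 CFU/mL, and antibiotics may leave few survivors. Cells trapped in grit could therefore turn a colonized stone negative. Replace the pestle with one 15-second bead-beating run at about 8,000 rpm, using metal beads, a reinforced tube and 1 mL of sterile buffer. In kidney stones, this appears to free more cells than it kills, while brief grinding may miss about a quarter of positives. That evidence is thin and may not transfer, so process randomized, equal-mass portions both ways and count which method finds growth alone.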